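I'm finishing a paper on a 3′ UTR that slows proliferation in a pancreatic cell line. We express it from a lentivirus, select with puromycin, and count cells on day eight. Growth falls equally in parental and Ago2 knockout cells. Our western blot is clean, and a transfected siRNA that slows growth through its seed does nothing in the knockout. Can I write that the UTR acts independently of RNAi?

For now, write only that Ago2 is not required in these cells. Other Argonautes can mediate seed repression, and expressed shRNAs can remain active in a knockout that blocks transfected siRNAs. Findings vary among laboratories, so test this in your line.

The decisive experiment is to put at least two known seed-acting shRNAs and a scrambled control into comparable lentiviruses. Use the same puromycin selection and day-eight count, and verify expression. Within each genotype, normalize the shRNAs to scrambled and the UTR to empty vector.

Read the shRNAs first. If the knockout restores their growth but the UTR still slows it, you have evidence against RNAi. If they still work, this knockout cannot settle the question. In that case, remove Ago1 and Ago3 too, repeat the controls, and measure Ago4, which may rise. Try another cell line as well.

Persistence alone would not establish RNAi either. For positive evidence, capture all four Argonautes with T6B peptide, sequence their small RNAs alongside an empty-vector sample, and test abundant UTR-derived species as siRNAs.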